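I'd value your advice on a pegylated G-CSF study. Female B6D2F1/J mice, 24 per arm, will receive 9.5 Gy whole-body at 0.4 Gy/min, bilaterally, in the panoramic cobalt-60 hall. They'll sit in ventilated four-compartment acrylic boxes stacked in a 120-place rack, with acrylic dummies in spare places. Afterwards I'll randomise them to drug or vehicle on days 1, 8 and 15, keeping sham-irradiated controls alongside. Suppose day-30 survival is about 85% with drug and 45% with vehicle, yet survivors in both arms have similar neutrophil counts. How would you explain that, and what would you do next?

I'd read that as a real survival benefit, most likely from faster neutrophil recovery, and I'd next measure counts during the first three weeks.

At this dose, neutrophils collapse within days, and deaths from infection and bleeding cluster in roughly the second and third weeks. Pegylated G-CSF drives surviving progenitors to shorten that vulnerable period. By day 30, the last injection is 15 days old, and the vehicle mice you can still sample are precisely those whose marrow recovered unaided. Similar counts in survivors are therefore what I'd expect.

Could position in such a large rack have produced the difference? Survival is steeply dependent on dose, but the drug mice would have had to occupy the lower-dose places systematically. You randomise after irradiation, so any positional variation falls on both arms and is already part of the chance variation your statistical test allows for. About 20 of 24 survivors against 11 of 24 is unlikely to be chance.

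For the follow-up, I'd randomise separate sampling cohorts, so that bleeding doesn't affect the survival groups, and take full blood counts around days 4, 7, 10, 14, 18 and 22, with shams as the reference. I'd compare the duration of severe neutropenia, follow platelets too, and add marrow colony assays and liver or spleen cultures around days 10–14. I'd expect treated mice to rebound earlier and have fewer bacteria in their organs, with counts converging by day 30.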